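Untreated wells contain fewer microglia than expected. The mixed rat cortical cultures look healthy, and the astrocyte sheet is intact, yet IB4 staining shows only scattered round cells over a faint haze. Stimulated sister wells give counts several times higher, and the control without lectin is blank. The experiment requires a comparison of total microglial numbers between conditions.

The haze may conceal ramified microglia, which can bind IB4 too weakly to stand out from astrocytes. Stimulation makes cells round and bright, raising counts without requiring division. Do not lower the threshold, since that captures background too. Stain all conditions for Iba1 or CD11b and count nuclei inside labeled cell bodies, using IB4 only for the round subpopulation. A blank control says nothing about missed cells. Support for this explanation is qualitative, so confirm it by double-staining untreated wells and counting the antibody-positive cells that lectin alone fails to show.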